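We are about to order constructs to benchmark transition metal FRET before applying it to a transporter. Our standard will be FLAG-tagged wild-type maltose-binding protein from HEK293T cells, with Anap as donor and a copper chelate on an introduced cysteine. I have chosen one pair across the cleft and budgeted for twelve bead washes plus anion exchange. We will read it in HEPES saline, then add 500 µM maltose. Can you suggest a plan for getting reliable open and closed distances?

Most people would wash thoroughly, as you propose, and take the saline reading as open. Expect that to fail with this host. The wild-type protein can purify already closed and ignore added maltose, apparently because a cellular ligand survives both washing and ion exchange. Micromolar affinity for maltose does not mean that other ligands wash out. Across the cleft, your open distance could be nearly a nanometer too short.

1. Add W340A to your order, including the controls. This is the change that matters most, because the weakened pocket lets the protein open and respond again.

2. Increase the maltose to 10 mM. The mutant's Kd is about 280 µM, so occupancy = [L]/(Kd + [L]) gives only 64% at your 500 µM and 97% at 10 mM. Verify this with a titration after labeling.

3. Order a second pair behind the hinge. It should lose efficiency on closure while your cleft pair gains it. If both sit at closed values and stay there, consider bound ligand before changing probes.

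4. Record Anap fluorescence before and after adding acceptor, in both saline and maltose. Repeat without the introduced cysteine. With each ratio defined as after/before, E = 1 − (cysteine ratio/no-cysteine ratio).

5. Use the open structure only once you see a saturable shift of about the expected size.

6. Obtain distances from E = 1/[1 + (r/R₀)⁶]. Direct inversion tends to understate the motion, so also fit the mean of a Gaussian distance distribution. Start with an 8 Å full width at half maximum, and try 6–9 Å because that width is assumed.

The carryover explanation rests on little evidence, and glycogen is only a guess at the ligand. A parallel wild-type sample will show whether your preparation is affected. Should you need that pocket, try bacterial expression or refolding, subject to step 5.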